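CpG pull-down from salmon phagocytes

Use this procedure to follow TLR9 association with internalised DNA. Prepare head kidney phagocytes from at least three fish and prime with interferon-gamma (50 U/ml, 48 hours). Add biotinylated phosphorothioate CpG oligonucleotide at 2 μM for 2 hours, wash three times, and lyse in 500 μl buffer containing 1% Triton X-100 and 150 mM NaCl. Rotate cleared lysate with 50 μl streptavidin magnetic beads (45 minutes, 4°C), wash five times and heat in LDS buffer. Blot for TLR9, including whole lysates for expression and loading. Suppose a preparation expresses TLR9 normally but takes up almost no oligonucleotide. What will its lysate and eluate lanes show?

The lysate lane will show TLR9 at its usual strength, and the eluate lane will be blank or have only a faint background band.

The whole lysate reports how much receptor the cells contain, whether or not it has met any DNA. The eluate depends on biotin, because TLR9 is captured through the labelled oligonucleotide bound to it. The receptor meets its ligand in endosomal compartments, so with almost no uptake there is almost no complex to recover, and the TLR9 stays in the unbound fraction.

Could leftover oligonucleotide find the receptor once Triton has dissolved the membranes? That would require a substantial amount to survive washing. If each wash dilutes the medium roughly 20- to 50-fold, three washes take 2 μM to well below 1 nM. Some phosphorothioate DNA can remain on cell surfaces, but it is then diluted into 500 μl of cold buffer, away from the concentrated, acidic conditions that favour TLR9 binding. It is unlikely to give more than a trace, and five bead washes remove most loosely adsorbed protein.

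Read the two lanes together. Normal TLR9 and loading bands in the lysate exclude poor expression or insufficient input as the reason for the empty eluate. In this preparation, the missing band reflects a lack of internalised ligand and says nothing about whether the receptor is able to bind CpG DNA.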